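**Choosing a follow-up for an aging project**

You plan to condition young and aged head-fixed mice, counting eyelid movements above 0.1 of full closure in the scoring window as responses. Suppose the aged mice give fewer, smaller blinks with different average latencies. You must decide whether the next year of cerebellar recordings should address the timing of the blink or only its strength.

**Possible cause:** Age may really alter timing. However, there are anecdotal signs that this cutoff accepts random lid movements, which might distort the aged average more. Raw latencies cannot separate these explanations.

**Checks:**

1. Graph amplitude against latency at each age, looking for timing differences at matched size.
2. Fit onset and peak latency with and without a per-trial amplitude covariate. Large blinks of similar size should bear out the adjusted answer.
3. Estimate false detections before choosing, since adjustment could mask a deficit in small, partly learned blinks. Apply identical detector settings to stimulus-free periods, avoiding baselines already selected for stillness. Divide each group's rate there by its cued rate.
4. If false detections are frequent, refit at a higher cutoff. This remedy is unproven, so confirm that it removes them and spares enough aged responses.

**Action:** Use the unadjusted result when the fits agree or false detections are rare. When aged mice have proportionally more false detections and adjustment reduces the gap, report both but plan from the adjusted result. Make timing a focus if the chosen fit supports a difference.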